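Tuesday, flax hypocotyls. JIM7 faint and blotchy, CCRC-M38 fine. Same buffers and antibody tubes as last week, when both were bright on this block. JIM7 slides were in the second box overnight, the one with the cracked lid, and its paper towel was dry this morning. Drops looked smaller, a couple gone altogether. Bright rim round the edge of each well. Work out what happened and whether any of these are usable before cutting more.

The JIM7 drops almost certainly dried down overnight because the cracked lid let the humidity out. The dry towel, shrunken drops and bright rims all fit: antibody concentrates and sticks at the edge of an evaporating drop, leaving uneven labelling and dried deposits on the sections. The same block and tubes worked last week, and CCRC-M38 is still fine, so I have no reason to change reagents or blame the tissue.

I'll write off the wells that dried completely. Where a drop remained and still covered the section, I can use it as a rough guide to localisation, provided the walls label continuously, the pattern matches last week's and the section is well clear of the rim. None of these is good for intensity measurements or comparison with CCRC-M38, because faint patches could look like real differences in methylesterification.

Before cutting, I'll check for spare unstained sections and try rescuing the best slides. That means soaking off the coverslips, washing three times for 10 minutes in buffer with 0.05% Tween 20, reblocking for 30 minutes and repeating JIM7 and the anti-rat secondary at the usual dilutions. This may recover the signal, but dried deposits often stay, so figures should come from fresh sections.

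For the repeat, I'll bin the cracked box and use a sound one with a soaked towel, the slides raised above it and Parafilm round the lid. Each well gets a generous drop, and the box goes at 4 °C overnight. Alternatively, 1 to 2 hours at room temperature is normally enough for JIM7 and would give me an answer today. I'll include a no-primary well and use last week's exposure.

If labelling is still faint with the drops intact, I'll try a fresh JIM7 aliquot and then fresh anti-rat secondary, since the mouse CCRC-M38 tests neither.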